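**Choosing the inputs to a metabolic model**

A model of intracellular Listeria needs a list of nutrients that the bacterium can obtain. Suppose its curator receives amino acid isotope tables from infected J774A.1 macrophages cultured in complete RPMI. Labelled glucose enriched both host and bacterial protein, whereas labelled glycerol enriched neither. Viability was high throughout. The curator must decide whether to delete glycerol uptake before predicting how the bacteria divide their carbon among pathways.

These tables cannot justify deletion. Complete RPMI supplies 11 mM glucose, and even 2.5 mM can suppress all detectable glycerol labelling in this system. The blank host fraction suggests that the tracer never reached the bacteria. Deleting uptake would force the model to assign any glycerol-derived carbon to other nutrients.

Mark the reaction as unresolved and request new data. Macrophages should be raised with glucose, washed at infection, and held in glucose-free RPMI with 20 mM [U-13C3]glycerol and 2 mM glutamine. About six hours allows labelling while limiting harm. A parallel infection with tracer and glucose provides a comparison for viability and bacterial counts, and tests the suppression, for which evidence is sparse.

After natural-abundance correction, compute percentage excess separately for host and bacteria as 100 × Σ(i × fᵢ)/n, with fᵢ the fraction of molecules having i of their n carbons labelled. Clearly higher bacterial enrichment supports retaining uptake.

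Do not use those values to fix a flux in glucose-fed cells. Withdrawal may increase glycerol use, and unlabelled host-derived glycerol goes undetected.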